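Weak fragment signals in a mass spectrometer are easily misread as the mark of a poor peptide. Yet a peptide carrying more charges than basic residues may fragment best at about half the default collision energy, probably because a loosely held proton makes it break easily. The default weakens its useful fragment signals.

The general point is that a common setting measures each candidate partly by how well that setting happens to suit it.

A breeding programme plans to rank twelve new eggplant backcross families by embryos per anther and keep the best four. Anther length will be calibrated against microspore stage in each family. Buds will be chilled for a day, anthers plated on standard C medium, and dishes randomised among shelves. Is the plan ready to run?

The families correspond to the peptides, and the induction medium to the collision energy. Families ill suited to C medium will sink in the ranking however carefully they are staged, and productive ones may be among the eight discarded. Unlike with peptides, no counting rule tells us which are at risk.

The plan needs a second medium. Eggplant genotypes that make nothing but callus on C medium, which contains 2,4-D and kinetin, can make direct embryos within a month on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. This is known from a narrow range of material, and is unexplained. Give every family three replicates of 15 anthers on each medium, record embryos apart from callus, and rank each family by its better embryo yield before discarding any.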